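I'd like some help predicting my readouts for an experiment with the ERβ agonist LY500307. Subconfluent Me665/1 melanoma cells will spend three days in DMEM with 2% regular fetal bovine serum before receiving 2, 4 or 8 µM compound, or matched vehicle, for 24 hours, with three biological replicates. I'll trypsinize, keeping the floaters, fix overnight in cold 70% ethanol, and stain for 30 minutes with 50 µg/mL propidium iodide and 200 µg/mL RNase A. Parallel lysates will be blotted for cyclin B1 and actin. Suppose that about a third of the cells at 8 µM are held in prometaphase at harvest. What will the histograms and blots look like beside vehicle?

At 8 µM, expect a clearly larger 4N peak, a smaller 2N peak and a stronger cyclin B1 band than in vehicle, with actin about the same. If vehicle has roughly 10–20% of cells in G2/M, the treated sample should have roughly 40–50%. A small sub-G1 population may appear if some arrested cells have begun to die. The 2 and 4 µM samples will probably lie between vehicle and 8 µM, although the response could be steep and 2 µM may show little.

Prometaphase cells have replicated their DNA but have not divided. Ethanol fixes them as whole cells, so their chromosomes are counted together as one 4N event even without a nuclear envelope. Propidium iodide cannot distinguish them from G2 cells, so you would report G2/M accumulation. Keeping the floaters preserves these rounded, loosely attached cells, and you should include them in the lysates too.

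Cyclin B1 accumulates through G2 and is destroyed only once the spindle checkpoint is satisfied. Cells held in prometaphase keep that checkpoint active and retain the protein. With a third of the population in that state, against a few percent of vehicle cells in mitosis, a rough expectation is a twofold to severalfold increase in the band near 55 kDa, relative to actin at 42 kDa.

Since the serum isn't charcoal-stripped, I did consider whether its estrogens could mask or add to the response. At 2% serum, estradiol should be roughly a few picomolar or less, enough to occupy only a small fraction of receptors and about a millionfold below your compound. The vehicle cells receive the same serum as well. It will neither compete appreciably with the agonist nor create a difference between the groups, so you can keep your medium and expect the 4N peak and cyclin B1 to rise together.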